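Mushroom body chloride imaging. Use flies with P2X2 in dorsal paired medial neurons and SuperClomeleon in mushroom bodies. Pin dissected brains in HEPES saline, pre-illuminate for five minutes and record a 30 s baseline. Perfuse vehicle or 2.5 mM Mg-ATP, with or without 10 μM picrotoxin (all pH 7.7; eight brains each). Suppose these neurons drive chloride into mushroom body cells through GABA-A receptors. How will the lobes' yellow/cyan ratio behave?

Let's start with the sensor. Chloride quenches the yellow acceptor, so chloride entry lowers yellow/cyan. Now we ask what else differs between our groups.

ATP brains get millimolar nucleotide and magnesium that vehicle brains don't. Acidification would also quench yellow, but we've matched the solutions at pH 7.7, and HEPES saline limits bicarbonate loss through the channels. Flies have no native P2X receptors, and 2.5 mM Mg-ATP adds little osmolality and no appreciable chloride. A direct ATP effect large enough to mimic the response is therefore unlikely, especially one that picrotoxin blocks. Brains lacking P2X2 would confirm that.

The two fluorophores also bleach differently, so drift won't cancel in the ratio. However, pre-illumination takes out the fastest part, and vehicle brains get the same light, so we can subtract the remainder. Picrotoxin might shift resting chloride, so we compare each brain with its own baseline and use picrotoxin alone as the matching control.

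We therefore expect ATP to lower the lobes' yellow/cyan ratio over tens of seconds as it washes in, with yellow falling and cyan rising somewhat. Vehicle traces should stay nearly flat, and picrotoxin should substantially reduce the drop, although 10 μM may leave some residual response.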